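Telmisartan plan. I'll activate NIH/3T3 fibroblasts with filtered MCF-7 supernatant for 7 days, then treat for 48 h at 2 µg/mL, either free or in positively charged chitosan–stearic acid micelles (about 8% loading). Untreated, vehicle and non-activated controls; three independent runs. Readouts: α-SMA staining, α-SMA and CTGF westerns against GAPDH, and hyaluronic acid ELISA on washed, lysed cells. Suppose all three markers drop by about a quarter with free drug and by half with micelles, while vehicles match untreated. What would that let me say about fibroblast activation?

Suppose we reported reduced activation and turned out to be wrong. What could have slipped past the controls? The obvious candidate is cell loss, since cationic micelles can damage membranes, and an empty carrier wouldn't reveal toxicity from better drug delivery.

Let's put numbers on that. Telmisartan at 2 µg/mL is about 4 µM, below the tens of micromolar usually associated with toxicity in culture. At 8% loading we add roughly 23 µg/mL of polymer, a modest dose for this kind of chitosan carrier, and the vehicles match untreated cells. More importantly, losing cells would lower hyaluronic acid per well, but wouldn't by itself halve α-SMA and CTGF relative to GAPDH, or dim the staining in each remaining cell. We would need selective killing of activated cells or severe stress in the survivors, which is unlikely at these doses and should be conspicuous on the stained slides. Counting nuclei there and expressing hyaluronic acid per unit of lysate protein covers this with material we already have.

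We might also overread the ELISA. Washed, lysed cells give us cell-associated hyaluronic acid, while much of the total is released into the medium. A shift towards release could lower that number, but it wouldn't explain the parallel fall in two protein markers, so it only limits our wording.

Provided the supernatant raised the markers above the non-activated controls, we can say that telmisartan partly reduces the activated phenotype of these fibroblasts, and that micelles give about twice the reduction at the same nominal dose. The non-activated level tells us how close that comes to full reversal. Better delivery is a plausible explanation, though we haven't measured uptake, and one concentration doesn't establish twice the potency. The claim applies to MCF-7-conditioned NIH/3T3 cells at 48 hours, with hyaluronic acid described as cell-associated.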